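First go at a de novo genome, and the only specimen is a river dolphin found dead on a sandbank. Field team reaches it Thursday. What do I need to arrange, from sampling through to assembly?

Aim for PacBio HiFi plus Hi-C, though decomposition will decide what is possible.

- Before Thursday, arrange collection permits, protective equipment, a charged dry shipper and a sequencing facility. Start CITES paperwork if exporting, and have someone shade and ice the carcass.
- Freeze several pea-sized pieces of skin and the firmest muscle immediately, with ethanol backups. Keep ear bone, photographs and a skeletal voucher.
- If it is mummified, freeze extra deep muscle without ethanol. Sheltered muscle yields less DNA than skin but can keep longer fragments, though probably too short for HiFi. This varies, so test both.
- Extract gently and check fragment sizes and microbial content. Reserve unthawed tissue for Hi-C and, if fresh, RNA.
- If fragments mostly exceed 20 kb, order 30x HiFi (about 80 Gb) and 50x Hi-C. Assemble with hifiasm, scaffold with YaHS, remove contaminants and check with BUSCO.

If the DNA is badly degraded, map Illumina reads to the closest relative's genome instead.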